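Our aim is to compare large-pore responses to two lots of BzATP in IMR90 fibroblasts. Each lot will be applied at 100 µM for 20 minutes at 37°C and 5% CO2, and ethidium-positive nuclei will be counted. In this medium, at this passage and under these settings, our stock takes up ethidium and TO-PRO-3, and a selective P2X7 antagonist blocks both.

Ethidium will be the only dye. An ethidium count is insufficient when it is used to claim the large pore in cells whose permeability to larger dyes is unknown. HCLE corneal epithelial monolayers, for example, stain readily with ethidium while showing no detectable TO-PRO-3. Our fibroblasts already have antagonist-sensitive uptake of both under the conditions we will use, so a second dye would repeat an answer we have.

The outcome will be the percentage of attached cells that are ethidium-positive at 20 minutes. Both lots will run on every plate, together with vehicle wells and wells containing each lot plus antagonist. One intensity threshold will be applied across the plate. Plates on which the current lot gives no antagonist-sensitive response will be investigated and repeated.

We will average replicate wells, subtract the vehicle value, and calculate the difference between lots within each independent experiment. The lots will be compared on the mean of these differences and its confidence interval, using the ordinary ethidium endpoint.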